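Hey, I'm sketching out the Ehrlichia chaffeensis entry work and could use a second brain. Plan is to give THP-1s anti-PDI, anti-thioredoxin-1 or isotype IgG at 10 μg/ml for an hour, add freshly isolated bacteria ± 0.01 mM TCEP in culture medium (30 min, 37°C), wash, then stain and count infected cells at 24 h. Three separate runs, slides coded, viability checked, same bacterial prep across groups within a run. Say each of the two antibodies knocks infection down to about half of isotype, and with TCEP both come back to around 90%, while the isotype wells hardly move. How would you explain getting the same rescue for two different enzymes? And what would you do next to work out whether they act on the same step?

PDI and thioredoxin-1 can both reduce disulfides, so one chemical reductant could stand in for either. The flat isotype wells argue against TCEP simply boosting infection. Could it be wrecking the antibodies instead? At 10 μM for 30 minutes it might open some interchain disulfides, but the chains stay associated noncovalently and the buried bonds in the binding domains survive, so the antibodies should keep blocking.

I'd read the shared rescue as entry needing surface disulfide reduction, which both enzymes support and TCEP bypasses. That fits either a common step or separate ones.

Next, titrate each antibody to its plateau and combine them, with total IgG matched, ± TCEP. No further drop suggests one pathway, while a fall to roughly 25% or lower suggests separate or partly redundant contributions. Then use inside/outside staining to see whether each blocks attachment or uptake, and pretreat bacteria or cells separately with TCEP, washing before infection. If the antibodies are non-additive, stall the same stage and are rescued by reducing the same partner, a shared step is your best model.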